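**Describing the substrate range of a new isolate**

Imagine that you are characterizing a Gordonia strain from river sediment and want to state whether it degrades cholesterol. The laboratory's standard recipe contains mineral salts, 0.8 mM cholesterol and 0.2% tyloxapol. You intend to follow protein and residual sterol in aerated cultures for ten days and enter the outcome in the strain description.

Tyloxapol is the only carrier in this recipe, and it does not suit every cholesterol degrader. Certain aerobic actinobacteria depend on it, whereas others require methyl-β-cyclodextrin or manage without help. The basis of these preferences remains unresolved, but their consequence is clear: a capable strain can look inactive in the standard medium.

Accept a repeatable positive that stands well clear of its controls. Otherwise, prepare two more sets of duplicates, one without carrier and one with 0.5–1.5% methyl-β-cyclodextrin. These amounts have not been optimized, so confirm that the strain tolerates each carrier on a familiar substrate, and use less if necessary. Should all three media fail, repeat them with a second organic substrate. Some strains remove cholesterol only when given both.

Pair every medium with sterile and cholesterol-free flasks, and extract cells and liquid together. Claim growth on cholesterol only where it disappears without the second substrate and protein exceeds the cholesterol-free control, as the carrier might itself be food. Describe removal in supplemented flasks as metabolism. Write "not detected" only after all six media fail, and list them.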